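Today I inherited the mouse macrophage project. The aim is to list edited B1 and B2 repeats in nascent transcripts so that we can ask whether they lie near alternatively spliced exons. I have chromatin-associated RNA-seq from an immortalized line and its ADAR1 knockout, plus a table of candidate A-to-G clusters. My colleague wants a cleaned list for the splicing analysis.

Ordinarily I would subtract everything found in the knockout, but that would erase real intronic editing maintained by ADAR2. It can approach half the cluster signal in human cells. Results elsewhere are mixed, so I must measure it in these macrophages.

I'll request cells lacking both enzymes and compare G/(A+G) at well-covered clusters. A drop of at least 85% from wild type earns acceptance, no change means false, and anything between stays ambiguous. Comparing the two knockouts will reveal our residual. The single knockout alone only tells me about ADAR1 dependence.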